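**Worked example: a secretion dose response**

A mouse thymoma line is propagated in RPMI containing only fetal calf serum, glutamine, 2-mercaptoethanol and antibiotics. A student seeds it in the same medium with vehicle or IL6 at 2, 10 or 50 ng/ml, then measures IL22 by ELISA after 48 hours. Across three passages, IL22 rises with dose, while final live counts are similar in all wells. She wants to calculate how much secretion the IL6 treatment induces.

Subtract the vehicle mean from the mean at each dose. The medium recipe shows why this ordinary calculation is sufficient.

Subtraction can mislead when lymphocytes are maintained with IL7. That survival factor may induce almost no IL22 itself yet strengthen the response to IL6, so its contribution appears in the stimulated wells and is missing from the baseline. Such cultures must be washed and stimulated both with and without IL7, with live counts, before the effect is credited to IL6 alone. This thymoma, however, receives no IL7 or other maintenance cytokine during either growth or assay. There is no such supplement to withdraw.

The student should proceed as follows:

1. Convert absorbances to concentrations, using readings within the standard curve.
2. For each passage and dose, calculate induced IL22 = mean with IL6 − mean with vehicle.
3. Plot the average difference against dose, showing the three passages as the replicates.

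Similar live counts make cell growth an unlikely explanation. She can report that IL6 induces IL22 secretion in this line under these culture conditions.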